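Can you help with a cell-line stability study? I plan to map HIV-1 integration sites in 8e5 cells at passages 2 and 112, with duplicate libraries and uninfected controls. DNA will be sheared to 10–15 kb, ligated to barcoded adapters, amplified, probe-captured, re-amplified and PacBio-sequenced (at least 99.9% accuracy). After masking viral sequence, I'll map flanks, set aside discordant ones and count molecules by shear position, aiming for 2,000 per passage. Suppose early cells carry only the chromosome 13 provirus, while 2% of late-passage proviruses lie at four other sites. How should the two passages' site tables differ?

The passage 2 table should contain one supported site, on chromosome 13, accounting for essentially all 2,000 molecules. The passage 112 table should contain five: chromosome 13 with about 1,960 molecules, and four minor sites sharing about 40. If those four are equally abundant, each will have around ten molecules, or 0.5%. Sampling alone could move their combined count between roughly 28 and 52. The uninfected controls should have no supported sites.

With such rare sites, it is reasonable to ask whether chimeras or mismapping could produce the same rows. A ligation or PCR chimera generally joins viral DNA to an arbitrary locus, and its copies collapse to one molecule when counted by shear position. To mimic a real site, the same junction would have to arise repeatedly, with different shear ends, in both libraries. Systematic mismapping is unlikely with long, highly accurate flanks, and it would also affect passage 2, which has the same dominant provirus and goes through the same analysis. Neither plausibly yields four reproducible sites confined to late cells.

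Your depth is adequate, since a site expected to give ten molecules will almost never be missed, although a much rarer one could appear in only one library. List each site's coordinate, orientation and unique molecule count per library, keeping stray singletons separate. The tables will then show a line still dominated by its original provirus, with minor integration sites that have become detectable during prolonged culture.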